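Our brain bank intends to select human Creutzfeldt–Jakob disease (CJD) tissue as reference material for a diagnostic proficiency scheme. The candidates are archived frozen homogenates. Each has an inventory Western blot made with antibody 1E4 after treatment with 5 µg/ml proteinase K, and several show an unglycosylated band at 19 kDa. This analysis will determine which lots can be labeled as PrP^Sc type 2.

No lot will be labeled from its inventory blot. With 1E4, light digestion at 5–10 µg/ml can make type 1 appear about 2 kDa smaller, and protease-sensitive abnormal PrP can occupy the same 19 kDa position. A mislabeled lot would penalize participants who typed it correctly.

The deciding criterion will be persistence above 25 µg/ml. Matched portions will undergo one-hour digestions at 37 °C with 0, 5, 10, 25, 50 and 100 µg/ml enzyme, followed by parallel 1E4 and 3F4 blots. Independently established type 1, type 2 and non-CJD controls will accompany them. Readings will count only where those controls yield 21 kDa, 19 kDa and nothing, ordinarily at 50 µg/ml and above.

We will accept lots retaining only the 19 kDa unglycosylated band with both antibodies. Lots that switch to 21 kDa will be listed as type 1, and those retaining both as possible mixtures. Lots fading near 25 µg/ml without 3F4 signal will be withheld for investigation of protease-sensitive PrP^Sc.

Since the shift is only sparsely documented, our controls will set the final dose limits.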